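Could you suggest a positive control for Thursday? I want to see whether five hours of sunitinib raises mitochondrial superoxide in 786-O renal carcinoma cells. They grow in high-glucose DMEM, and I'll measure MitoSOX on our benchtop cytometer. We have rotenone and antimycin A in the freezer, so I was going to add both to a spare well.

Give that well 0.5 µM rotenone plus 100 µM antimycin A in glucose-free DMEM. Over 4–6 hours, some renal carcinoma lines show little MitoSOX response to either the inhibitors or glucose removal, but a strong response to both together.

Experience varies between labs, so on Wednesday try four hours of vehicle and inhibitors, each with and without glucose. Exclude dead cells using a stain spectrally distinct from MitoSOX, and compare medians within each medium. On Thursday, use your regular DMEM if it shows a clear shift, or go glucose-free if only that works.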